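Equal scanner noise with the lights on and off seems to acquit the lighting. Yet dark lamps can still disturb deuterium imaging, probably because their power supplies stay live. Only isolating the circuit at its breaker provides a proper reference.

Likewise, yeast strongly secreting a methanol-induced protein can stain fully on a membrane without methanol. Probably a little expression persists, protein accumulates and the stain saturates. In both cases, a nominal "off" leaves enough activity to resemble "on".

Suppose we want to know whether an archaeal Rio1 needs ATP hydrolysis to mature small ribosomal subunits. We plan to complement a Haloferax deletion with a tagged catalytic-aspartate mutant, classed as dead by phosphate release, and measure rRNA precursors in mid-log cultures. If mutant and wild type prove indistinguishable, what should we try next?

The mutation is our wall switch, and maturation, like the stain, may saturate on very little: one ATP per particle. Catalysis would then look falsely irrelevant. Deletion is an imperfect breaker, however, because it also removes the protein's binding functions.

A "dead" kinase may split ATP and merely fail to discharge the products. Human RIOK1 D324A appears to sit on finished subunits with ADP and a phospho-aspartate, which phosphate-release assays would overlook. For the archaeal mutant this is a suspicion, but rescue cannot exclude it.

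1. Isolate particles stalled before maturation.
2. Incubate both versions for an hour with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. Stimulation by the analogue suggests that binding suffices; failure is ambiguous.
3. Supply alpha-labelled ATP to mutant particles, then denature them to count bound ADP too. One retained turnover should give up to one ADP per enzyme.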